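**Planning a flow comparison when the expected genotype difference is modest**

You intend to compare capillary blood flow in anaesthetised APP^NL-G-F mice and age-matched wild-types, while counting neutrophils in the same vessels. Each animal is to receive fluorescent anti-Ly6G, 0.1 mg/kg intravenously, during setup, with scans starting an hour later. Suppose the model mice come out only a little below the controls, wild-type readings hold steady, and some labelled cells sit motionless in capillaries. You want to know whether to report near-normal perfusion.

A report of near-normal perfusion could be describing partly treated mice. In anaesthetised APP^NL-G-F animals, this labelling dose drives cerebral blood flow up within 1.5 hours, even though it appears not to deplete neutrophils. No such rise is detected in wild-types. When only the lower group moves up, the gap shrinks, however carefully you match the injections.

Neither reassuring sign clears the label. Stable wild-type readings tell you nothing about the model's response. Motionless neutrophils show that some cells are stuck now, but not how many were stuck before you injected.

**Diagnosis.** Laboratories differ in what they find, so test for the effect in your own model mice.

1. Anaesthetise them as usual and record baseline flow before any antibody is given.
2. Inject some with your normal anti-Ly6G dose and the others with an equal volume of vehicle. The vehicle group shows how flow changes over a session without antibody.
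3. Record over your normal imaging period, including the time when you would ordinarily scan.
4. Subtract each mouse's baseline from its later flow, and compare the two groups. If the rise is larger with antibody, labelling is altering your measurement.

**Remedy.** The first thing to try is moving the resting flow scans ahead of the antibody in both genotypes, or taking them in a separate cohort that receives none. Calculate the deficit from those scans. The price is an extra recording or extra animals. Don't simply lower the dose or shorten the session, as neither is established as safe.

**If you have only post-injection scans.** Call the result the deficit after anti-Ly6G, and state that it may underestimate the untreated deficit.

For the animals still to be imaged, put flow at the top of the session sheet and the label below it.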